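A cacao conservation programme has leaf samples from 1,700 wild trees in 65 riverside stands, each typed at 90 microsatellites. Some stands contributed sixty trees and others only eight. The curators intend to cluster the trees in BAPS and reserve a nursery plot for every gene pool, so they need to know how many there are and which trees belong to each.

Each tree draws its alleles from its population's frequencies. Integrating those frequencies out gives an exact score for any partition S:

logML(S) = sum over clusters and loci of log P(alleles observed).

Only membership enters this sum. Since every grouping of stands is also a grouping of trees, identical data and model imply:

best possible tree-level logML ≥ best stand-level logML.

Any shortfall therefore proves that the search failed.

Such failures arise because the maximum K also limits the starting partition. At K = 20, starting clusters average at least 1,700/20 = 85 trees. Eight slightly distinctive trees get absorbed, and moving one out alone usually lowers the score. Every replicate can miss them.

The procedure follows. Cluster the stands, a much smaller search, and record the best logML. Then cluster trees with replicated maxima of 100, 300, 500 and upward until the score reaches that value and stops rising. If supported, also start from the stand partition. Allocate plots from the highest-scoring solution after checking for sibling clusters, remembering that a better partition could still exist.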